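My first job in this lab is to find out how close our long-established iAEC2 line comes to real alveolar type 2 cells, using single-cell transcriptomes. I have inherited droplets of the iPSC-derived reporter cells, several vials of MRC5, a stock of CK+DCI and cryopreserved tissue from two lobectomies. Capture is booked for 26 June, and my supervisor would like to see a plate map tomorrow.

I should start primary cells with MRC5 on 5 June and iAEC2s without feeders on 19 June. Treating both alike would make our line look worse than it is, because a week with those fibroblasts suppresses SFTPC and sends some iAEC2s into a KRT17-positive transitional state. The later start lets the faster cells reach matching confluence without time to drift.

Each primary insert gets 5,000 AEC2s and 50,000 fibroblasts in 100 µL of half Matrigel, half medium, and stays unpassaged. The iAEC2s go into droplets at 400 cells/µL, with 10,000-cell inserts to control for format. All receive CK+DCI every second day.

On the 26th, I'll add uncultured cells from both lobectomies and sort live cells, using EPCAM for cocultures and no reporter gate. I'll then check for transitional clusters, correlate samples and compare maturation within cycle phases, acknowledging the unequal feeders and durations.

The timings aren't optimized, and other lines may respond differently, so May is for piloting growth and checking SFTPC and KRT17 after a week on MRC5.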